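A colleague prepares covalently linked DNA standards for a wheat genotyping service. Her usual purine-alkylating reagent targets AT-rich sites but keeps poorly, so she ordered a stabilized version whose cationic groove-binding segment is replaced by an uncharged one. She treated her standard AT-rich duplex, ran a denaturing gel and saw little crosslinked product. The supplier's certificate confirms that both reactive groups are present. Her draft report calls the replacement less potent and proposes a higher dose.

Test the replacement on GC-containing sites before raising the dose. The segment that was removed may have done two jobs, drawing the reagent into AT-rich grooves and keeping it away from guanine amino groups. Without it, the favored and disfavored sites can trade places. Her faint band could therefore come from an efficient reagent offered the wrong DNA, and one duplex cannot distinguish that from low potency.

The repeat should proceed as follows.

1. Build a matched set of duplexes, each with only one candidate site so that overlapping sites do not boost the signal. Introduce one or two GC pairs at the center, at the reacting positions and in the flanks. Double changes can expose discrimination that single changes miss.
2. Treat every duplex with fresh original reagent and, separately, with the replacement. Use the same pH and buffer if possible, and include untreated lanes.
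3. Set each exposure below saturation on whichever duplex that reagent crosslinks best. Quantify denaturing gels as C/(C + U), where C and U are the crosslinked and uncrosslinked intensities. Compare the order of sites for each reagent, since equal nominal doses need not be equally effective.
4. Heat the products to depurinate them, cleave with piperidine and identify the fragments by mass spectrometry. This locates the modified bases and can reveal attachment to only one strand.
5. Measure the intact crosslinked duplex and check its mass gain against the proposed adduct. Agreement will not distinguish isomers.

Weak reaction throughout, with the order preserved, would support her reading. Strong reaction on sites the original rejects would mean that the specificity has changed. Reversal is not well established as a general behavior, and buffer differences or mixed forms of a reagent can complicate its interpretation. She should treat the two as interchangeable only if their rankings and reacting bases agree across the panel.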